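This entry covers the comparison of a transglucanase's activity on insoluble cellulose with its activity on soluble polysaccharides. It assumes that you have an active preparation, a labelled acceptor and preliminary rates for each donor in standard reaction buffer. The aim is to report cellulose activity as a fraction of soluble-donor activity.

1. Assay every donor with 0, 0.1, 0.5, 1, 3, 5 and 10% bovine serum albumin (BSA). The customary 0.1% can leave cellulose activity severely depressed, whereas roughly 3% can selectively raise it.
2. Check retention, because adsorption is the likely but unproven cause. At each level, incubate enzyme on cellulose overnight, humid and without acceptor. Elute for six hours and assay on soluble donor.
3. Divide by the activity of a matched cellulose-free control. Recovery increasing with BSA supports adsorption.
4. Report ratios at the lowest level giving near-maximal cellulose activity, and state it, since enzymes may differ.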